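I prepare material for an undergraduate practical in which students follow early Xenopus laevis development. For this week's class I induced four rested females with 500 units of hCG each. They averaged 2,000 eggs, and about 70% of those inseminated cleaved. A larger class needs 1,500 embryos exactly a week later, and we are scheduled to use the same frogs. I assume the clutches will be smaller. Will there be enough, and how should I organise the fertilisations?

There should be enough, but plan to inseminate about 3,300 eggs. Smaller clutches seem likely because oocytes grow slowly, yet the ovary contains all stages, and rested females lay about as many eggs again a week later. Any shortfall is more likely to be in fertilisability.

1. Record each female's first egg count, N, and cleavage proportion, p, scored on about 200 eggs.
2. Expect N eggs again, with cleavage of about 0.65 × p. Your averages give 8,000 eggs in total and roughly 45% cleavage.
3. For E embryos, inseminate E / (0.65 × p) eggs. Here that is 1,500 / 0.455, or about 3,300. The 2,150 suggested by this week's rate might give only 1,000 embryos. Prepare about 1.5 times the usual dishes. If you were already using every egg, you would keep the same dishes per female and add females.
4. Use all four frogs and keep their clutches separate. Both egg number and cleavage vary enormously, and a clutch can fail outright.
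5. Score cleavage early, while you can still fertilise more eggs.

The drop in cleavage is less certain than the unchanged yield, and 0.65 is cautious. The true factor could be nearer 0.8, and applying it to high starting rates from squeezed eggs is an extrapolation. Over several cycles, divide your mean second-session cleavage by your mean first-session cleavage and use that instead. Include rested females fertilised with the same sperm on the same day, so that you can distinguish re-induction from a bad day.

Make sure your ethical approval covers the schedule, because a second ovulation temporarily raises stress hormone levels further, and rest the frogs for three months afterwards. The evidence is limited to young, well-fed adults and does not extend to continuous weekly induction, lifelong use or other species.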